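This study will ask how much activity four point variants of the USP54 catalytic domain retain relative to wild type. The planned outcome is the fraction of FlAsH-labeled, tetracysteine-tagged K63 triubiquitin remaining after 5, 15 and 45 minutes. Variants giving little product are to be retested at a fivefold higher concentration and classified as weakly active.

Substrate validation will precede any retesting. The catalytic domain cleaves FlAsH-labeled triubiquitin less readily than unlabeled chains, so a competent variant could be classed as weak. Each protein, at 300 nM, will first digest 3 µM labeled, tag-only and native trimers under identical conditions, with Coomassie detection. A deficit on labeled trimers will prompt a change to a workable alternative, TAMRA–maleimide coupled to the proximal ubiquitin's sole C-terminal cysteine, which will undergo the same validation. Variants will be classified only from substrates whose cleavage agrees with that of native trimers.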